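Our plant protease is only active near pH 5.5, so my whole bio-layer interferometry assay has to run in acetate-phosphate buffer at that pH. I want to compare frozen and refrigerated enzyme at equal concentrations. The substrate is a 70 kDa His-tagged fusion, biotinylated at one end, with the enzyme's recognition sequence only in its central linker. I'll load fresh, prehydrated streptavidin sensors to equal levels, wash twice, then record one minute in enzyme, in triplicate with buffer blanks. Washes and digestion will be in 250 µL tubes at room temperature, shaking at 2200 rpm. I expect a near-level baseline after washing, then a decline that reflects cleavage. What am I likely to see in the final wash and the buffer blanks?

For a level trace, I need the substrate to stay attached, the layer to stay intact without enzyme, and the optical conditions to hold steady.

The pH is my first suspect. At 5.5, histidines become largely protonated, so a His-tagged protein would tend to leak from a nickel sensor. Here, though, the attachment is biotin to streptavidin, and the His tag holds nothing in place. That bond tolerates pH 5.5 comfortably and dissociates over many hours or longer, so I expect negligible loss in one minute.

Next I consider whether shaking at 2200 rpm could strip the layer. Mixing speeds transport to and from the tip, but the force on a single protein is far too small to break that bond. It should help the two washes remove loosely adsorbed substrate, so any such loss should be greatest in the first wash and taper off.

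Could the substrate come apart unaided? Peptide bond hydrolysis at this pH and room temperature is negligible over minutes, and fresh sensors bring no protease from an earlier run. The fusion might settle into a slightly different conformation in mild acid, but the whole assay uses one buffer, so that adjustment starts during loading. There is no new pH step on entering the final wash or the blank.

That leaves drift from the sensor and the liquid. Prehydration deals with the initial swelling of the coating, everything is at room temperature, and evaporation from 250 µL in a minute is trivial. Moving between tubes may give a small offset, but that would not produce a sustained decline. Any residual slope should be shared by equally loaded sensors, and the planned blanks will measure it.

I therefore expect a nearly flat final wash and nearly flat buffer blanks, with at most slight settling. Active enzyme should give a decline beyond that as it cuts the linker and releases the untethered portion. I would run the assay as planned and compare frozen and refrigerated enzyme by their blank-subtracted initial slopes.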